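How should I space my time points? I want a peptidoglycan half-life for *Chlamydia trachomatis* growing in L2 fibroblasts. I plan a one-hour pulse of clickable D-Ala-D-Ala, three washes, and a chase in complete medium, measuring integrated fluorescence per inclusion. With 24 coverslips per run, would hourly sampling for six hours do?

**Best answer:** Dilution by division is the usual objection, but summing over the inclusion handles that. However, you're timing a net change, and a pool that refills while it drains can look motionless. Similarly, the autophagy marker LC3 is both made and destroyed by autophagy, so its level can fall while activity rises.

Your pool is wall label, refilled by probe that the bacteria retain after washing, even against excess unlabelled D-Ala-D-Ala. Any schedule would make turnover look far too slow.

Chase with 125 µM MP265, having checked that it prevents labelling. Most signal then goes within half an hour, so fix at 0, 5, 15, 30, 45 and 60 minutes, with matched vehicle coverslips. Report the half-life as loss during synthesis arrest. Reserve four coverslips for removing the drug at one hour, and fix pairs 30 and 60 minutes later to see whether label returns without fresh probe.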